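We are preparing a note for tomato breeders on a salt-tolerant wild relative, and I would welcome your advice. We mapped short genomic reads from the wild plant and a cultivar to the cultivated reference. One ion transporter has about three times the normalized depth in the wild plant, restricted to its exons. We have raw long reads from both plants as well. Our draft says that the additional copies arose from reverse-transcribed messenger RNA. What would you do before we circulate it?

Hold that sentence for now. The wild plant could have complete copies whose introns differ too much from the reference to attract short reads. Compare both plants' long reads using a genomic aligner. If the excess continues through introns that are much richer in variants than the exons, describe complete duplicates. Also run a separate splice-aware alignment of candidate reads, retaining clipped and unmapped ones, because ordinary settings can hide real retrocopies. Keep your proposed origin only if genomic reads join the exons directly. If neither test is informative, state both possibilities.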